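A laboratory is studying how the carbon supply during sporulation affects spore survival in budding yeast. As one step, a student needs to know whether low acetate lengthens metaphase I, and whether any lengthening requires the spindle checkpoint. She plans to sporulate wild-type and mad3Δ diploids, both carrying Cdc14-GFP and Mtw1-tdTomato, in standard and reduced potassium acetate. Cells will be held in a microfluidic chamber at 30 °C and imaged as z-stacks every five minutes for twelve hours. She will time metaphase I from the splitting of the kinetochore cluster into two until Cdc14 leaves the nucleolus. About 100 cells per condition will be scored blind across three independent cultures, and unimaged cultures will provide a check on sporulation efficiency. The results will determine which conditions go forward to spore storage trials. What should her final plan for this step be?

The timing depends on both markers keeping their meaning when carbon is scarce. Splitting of the Mtw1 cluster reports kinetochores separating on the forming spindle, and Cdc14 release reports anaphase I onset, so slow meiotic entry or a long prophase falls outside the interval. Cdc14 later returns to the nucleolus, but its release should last long enough for five-minute frames to catch it. Those frames blur individual durations, yet about 100 cells per condition should reveal a substantial shift, with the three cultures showing its reproducibility.

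Acetate itself is consumed, and its metabolism makes the surrounding medium more alkaline. A flask therefore drifts in composition, whereas a perfused chamber replenishes acetate and carries products away. There is some risk that the same starting concentration is less limiting in the chamber. However, steady supply suits a question about the effect of concentration, and a large mismatch with the unimaged cultures would probably show in sporulation efficiency. That comparison also guards against serious light damage. Potassium falls along with acetate, but the storage trials will use the same recipes, so separating the two would not alter which goes forward.

Deleting MAD3 may shorten metaphase I even in standard medium, which could be mistaken for suppression if only the low-acetate strains were compared. All four combinations are present, so the acetate effect can be compared between genotypes. Extra missegregation in the mutant may kill spores, but mostly after the interval has been timed. Cells that never enter meiosis contribute no duration, and the sporulation check will show whether those measured represent a minority.

She should run the experiment as designed. Lengthening in wild type that disappears in mad3Δ would support a checkpoint requirement, while similar lengthening in both would point to a checkpoint-independent delay.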